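A treatment meant to release one thing often loosens another, whose absence then passes for biology. I think of heart tissue cultured without serum. Harvest its outgrowing cells with a protease, and later yields can collapse. The tissue seems exhausted, but the enzyme has probably removed the dish's adhesive coating. That brings me to your question.

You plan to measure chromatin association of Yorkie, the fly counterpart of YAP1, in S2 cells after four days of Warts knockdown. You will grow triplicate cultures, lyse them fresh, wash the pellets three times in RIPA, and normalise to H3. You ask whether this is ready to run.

Your washes, like that protease, may take more than you intend, starting with whatever is least firmly anchored. Yorkie, held to DNA through other proteins, is your coating. Losing it could erase the knockdown's effect without disturbing H3. A dish can be recoated, but you must preserve the original binding.

YAP1 can wash off chromatin, although ordinary fractionation generally tracks its nuclear shifts. Labs' results are mixed, and for Yorkie this is only a suspicion, so please pilot first. Treat rinsed, intact cells with the cleavable crosslinker DSP, 1 mM in PBS for 30 minutes, and quench with Tris. Lyse in 6 M guanidine buffer, rinse the pellet five times, and add DTT only at the end. Run your RIPA preparation, a guanidine sample without DSP, and immunofluorescence alongside. If washout matters, DSP should raise pellet Yorkie while actin still disappears.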